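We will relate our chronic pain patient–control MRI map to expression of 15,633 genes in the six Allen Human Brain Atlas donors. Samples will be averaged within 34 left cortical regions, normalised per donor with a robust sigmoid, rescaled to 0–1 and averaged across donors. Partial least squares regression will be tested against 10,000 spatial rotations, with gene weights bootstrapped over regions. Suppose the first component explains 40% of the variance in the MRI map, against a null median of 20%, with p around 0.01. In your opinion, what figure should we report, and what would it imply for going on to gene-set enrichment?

Partial least squares with 15,633 predictors and 34 regions will fit part of almost any smooth map, which is why the rotated maps yield a median of 20%. Provided the model is refitted for each rotation, the test already allows for that flexibility, and only about 1% of rotations match your fit.

Could one unusual brain among six be responsible? The robust sigmoid limits outliers, and rescaling puts every donor on the same range, so each contributes about a sixth wherever all were sampled. Averaging within large left-hemisphere regions, where coverage is best, further steadies the values. One donor's peculiarities have no reason to follow an independent MRI map, and the same expression matrix enters every rotation. They would tend to blur the association, and are unlikely to have created it.

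Report 40% of variance explained in-sample, together with the null median of 20% and spatial p ≈ 0.01. That supports going on to enrichment, ranking genes by their bootstrap Z-scores and testing gene sets against the same rotations.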